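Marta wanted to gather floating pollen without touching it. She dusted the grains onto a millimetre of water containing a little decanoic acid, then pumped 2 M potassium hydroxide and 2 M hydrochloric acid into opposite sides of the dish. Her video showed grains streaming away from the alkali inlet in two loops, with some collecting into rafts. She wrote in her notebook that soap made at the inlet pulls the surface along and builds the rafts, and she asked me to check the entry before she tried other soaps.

The entry makes two claims, and the video establishes neither. Molar acid and alkali can stir a layer this deep into paired loops without any soap, so motion away from the alkali does not identify a surface tension mechanism.

Marta should repeat the run without decanoic acid, keeping the feeds, depth and pump rate unchanged. For both versions, she should average the velocity field over about two minutes and, as a separate score, record where rafts form and break up. If the loops remain but the rafts vanish, soap is needed only for gathering. She should compare speeds too, because soap could strengthen a flow that already exists. Swapping inlets will show whether the pattern follows the solutions.

Buoyancy is a candidate for the loops. Its speed is roughly Δρgh³/(48μL), with density difference Δρ, gravitational acceleration g, depth h, viscosity μ and width L, and here it could approach a millimetre per second. Heat and salt gradients remain possible, so she should match the densities of both feeds and the bath with a solute of little surface activity and look for weakening.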